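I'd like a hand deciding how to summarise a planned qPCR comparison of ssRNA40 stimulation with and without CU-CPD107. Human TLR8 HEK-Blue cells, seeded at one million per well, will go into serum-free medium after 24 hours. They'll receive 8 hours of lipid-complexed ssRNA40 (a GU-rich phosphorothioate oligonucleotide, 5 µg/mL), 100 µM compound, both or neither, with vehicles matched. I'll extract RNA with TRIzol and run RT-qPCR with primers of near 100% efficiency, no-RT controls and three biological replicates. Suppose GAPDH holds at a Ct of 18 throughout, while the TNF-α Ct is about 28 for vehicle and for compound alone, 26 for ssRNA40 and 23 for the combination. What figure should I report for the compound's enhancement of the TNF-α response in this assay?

From the cells' point of view, the experiment begins with serum withdrawal, followed by eight hours of taking up RNA complexes and compound. Serum loss or 100 µM compound could stress them and alter TNF-α transcription. To explain the result, however, such stress would have to produce a three-cycle shift specifically in the combination. All groups share the medium change, the compound alone leaves TNF-α at baseline, and GAPDH is steady, so general stress or cell loss is an unlikely explanation.

Once in the endosome, the phosphorothioate RNA resists degradation more than natural RNA would, so the receptor may see a different supply of fragments. The enhancement could therefore differ with unmodified RNA. That limits how widely the result can be generalised, but it cannot alter the figure for an assay defined by ssRNA40. Likewise, TNF-α transcripts rise and decay over time, so the measurement describes their abundance at eight hours, when TRIzol stops further change, and need not match the peak response or the amount of secreted protein.

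With GAPDH at 18, the ΔCt values are 10 for vehicle, 10 for compound alone, 8 for ssRNA40 and 5 for the combination. At near 100% efficiency, these correspond to relative expression levels of 1, 1, 4 and 32. The compound's enhancement is the combination compared with ssRNA40 alone, which gives a ΔΔCt of −3 and a ratio of 8.

The figure to report is an approximately eightfold enhancement of TNF-α mRNA over ssRNA40 alone at eight hours. A suitable statement is that 100 µM CU-CPD107 raised ssRNA40-induced expression from 4-fold to 32-fold over vehicle, while having no effect by itself. The confidence interval should be calculated on the replicate ΔΔCt values and then converted to fold change.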